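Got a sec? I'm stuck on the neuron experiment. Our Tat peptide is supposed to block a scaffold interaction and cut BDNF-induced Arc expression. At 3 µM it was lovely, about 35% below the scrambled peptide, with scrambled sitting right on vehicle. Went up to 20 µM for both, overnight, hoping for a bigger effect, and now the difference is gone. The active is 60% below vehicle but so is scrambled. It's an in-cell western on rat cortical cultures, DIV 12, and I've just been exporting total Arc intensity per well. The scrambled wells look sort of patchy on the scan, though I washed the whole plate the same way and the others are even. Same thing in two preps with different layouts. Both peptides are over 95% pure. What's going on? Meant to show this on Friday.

My best bet is that the scrambled peptide is toxic at 20 µM overnight. Patchiness that follows it across layouts suggests lost neurons, which would lower total Arc. Scrambling can change how a cationic peptide interacts with membranes, regardless of purity, so the control can be more toxic than the active. The active's 60% drop could be real, but an even monolayer doesn't exclude toxicity there too.

Check the plates you already have. If you included a cell stain, export that channel. Otherwise, add CellTag or a DNA stain in a free channel, or ideally MAP2, since glia can mask neuronal loss. Look under the microscope for gaps and beaded neurites. If normalising brings scrambled back to vehicle, cell loss explains it. If not, the survivors may be sick, or Tat itself may be suppressing induction.

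Next time, run both at 1, 3, 5 and 10 µM, adding them about an hour before BDNF, or using your original 3 µM timing. Include wells without BDNF, match the vehicle, and save medium for LDH. Find each peptide's tolerated range, and compare the two only at doses where both leave the neurons healthy. If scrambled is toxic even at low doses, try another scramble or a binding-dead point mutant.

For Friday, show the 3 µM result, normalised if possible, with each prep plotted separately. A 35% reduction with a clean control is worth presenting. If the active's 20 µM wells prove healthy, you can show them against vehicle, noting that specificity at that dose is untested because the control looks toxic.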